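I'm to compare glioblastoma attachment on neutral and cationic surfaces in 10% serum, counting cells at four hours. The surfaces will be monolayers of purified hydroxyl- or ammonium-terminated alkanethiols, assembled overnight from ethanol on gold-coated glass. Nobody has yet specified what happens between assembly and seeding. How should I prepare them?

This is a comparison of newly made materials, where carryover could handicap one and flatter the other. Rinsed thiol–acrylate gels can mislead like that: they probably leak residues that hinder cells, high charge masks the harm, and the cured gels need days of dialysis before charge can be judged.

That explanation requires an interior that stores residues beyond the reach of a rinse. My coating is one molecule thick, on gold and glass that don't swell or soak up solvent. Excess thiol sits on the outside, where washing reaches it, so there is no reservoir for dialysis to empty.

I'll use the standard preparation: rinse well with ethanol, dry under nitrogen, wash in sterile PBS and seed both surfaces promptly from one suspension.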